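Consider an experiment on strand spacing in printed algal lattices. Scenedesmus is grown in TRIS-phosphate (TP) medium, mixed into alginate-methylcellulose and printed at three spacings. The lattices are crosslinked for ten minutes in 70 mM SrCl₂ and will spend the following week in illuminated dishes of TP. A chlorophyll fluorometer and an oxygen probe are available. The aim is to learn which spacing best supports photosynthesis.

Drain the crosslinking bath and put the lattices directly into their TP culture medium, covering every strand. Use the same timing, volume and illumination for all three spacings.

An intermediate step is needed when printed Scenedesmus is bound for an RPMI-based medium, as in co-culture with mammalian cells. Algae moved there straight from strontium can look normal and then die over several days, so they are first soaked in TP for five minutes. These lattices enter TP at once and remain in it all week. A separate soak would add nothing, and the ordinary transfer is correct.

On days one, four and seven, inspect replicate lattices for greening. Record the steady fluorescence in the light, F, and the maximum during a saturating pulse, Fm′. Calculate photosynthetic yield as Y(II) = (Fm′ − F)/Fm′, and compare the spacings at each time point. Measure dissolved oxygen as well, since yield describes the efficiency of light use and does not give total oxygen output. Consistent differences between the groups can be read in the usual way, as effects of lattice design.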